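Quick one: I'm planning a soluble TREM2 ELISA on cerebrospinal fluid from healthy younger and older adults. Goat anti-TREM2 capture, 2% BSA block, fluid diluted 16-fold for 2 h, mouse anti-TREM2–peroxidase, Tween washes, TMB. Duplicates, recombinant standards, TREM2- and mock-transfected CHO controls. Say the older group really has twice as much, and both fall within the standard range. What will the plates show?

With goat capture and mouse detection, the thing to consider is a human anti-animal antibody bridging the pair and giving signal without TREM2. Your CHO controls check that the assay recognises TREM2, but they wouldn't reveal that kind of interference in a donor's sample.

It is mainly a serum problem, though. Healthy cerebrospinal fluid contains a few hundred times less IgG than serum, and proportionally even less IgM, and you're diluting it another 16-fold. That leaves immunoglobulin at roughly the level of serum diluted several thousandfold, with only a tiny fraction capable of bridging. The modest increase in barrier permeability with age won't close that gap. An unrelated protein would have to bind both anti-TREM2 antibodies and survive the Tween washes, which is also unlikely. Soluble TREM2 itself is typically present at a few nanograms per ml, leaving roughly a few hundred picograms per ml in your wells, which is readily measurable.

So the older group's wells should develop more colour, and their concentrations read from the standard curve should average about twice the younger group's. Raw absorbance may not double exactly, because of background and curvature, so fit a four-parameter curve, average the duplicates and multiply by 16. TREM2-transfected CHO samples should be clearly positive and the mock samples close to blank. Individual donors may overlap between groups, but the twofold difference in means should come through.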